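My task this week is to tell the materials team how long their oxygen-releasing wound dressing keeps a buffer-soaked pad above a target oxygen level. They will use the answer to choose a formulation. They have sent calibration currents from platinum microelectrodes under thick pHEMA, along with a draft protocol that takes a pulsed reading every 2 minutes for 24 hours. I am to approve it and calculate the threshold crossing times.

Those crossing times could come out too late. Pulsing these electrodes so often can swell the current by over half in a day, making a fading dressing look active. Waiting for oxygen to replenish does not secure stability, so I must restrict the total pulses. At roughly 0.1% gain apiece, a 3% allowance permits 30, and I will specify hourly readings. Since that rate is uncertain, I will first run the schedule in protein-free buffer at constant oxygen and temperature, and divide the percentage rise by the pulses delivered.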